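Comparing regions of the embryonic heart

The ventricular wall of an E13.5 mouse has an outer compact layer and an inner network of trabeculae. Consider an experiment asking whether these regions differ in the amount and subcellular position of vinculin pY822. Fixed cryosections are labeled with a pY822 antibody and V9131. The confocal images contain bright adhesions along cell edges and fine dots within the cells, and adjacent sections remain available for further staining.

The interior dots must be included in the measurement. Most pY822 in developing myocardium is punctate and cytoplasmic, and the monoclonals V9131 and V4505 miss this pool despite being called total antibodies. Phosphorylation may change the protein's shape and conceal their epitopes, although this has not been demonstrated. Requiring both labels to coincide would compare the two regions using only a small remnant of their signal.

Establish authenticity by showing that the dots disappear in identically processed Y822F tissue. Phosphatase treatment and an independent phospho-antibody offer less decisive support when mutants cannot be obtained.

On adjacent sections, combine pY822 with alpha-actinin and N-cadherin, and collect high-magnification single planes covering entire cells. Set thresholds from the negative controls. For each region, report background-subtracted pY822 intensity across the full cardiomyocyte area. Express position as the mean intensity at N-cadherin junctions divided by the mean in the remaining cytoplasm, and compare regions within each embryo.

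A pixelwise ratio to V9131 cannot supply the fraction phosphorylated, because its denominator leaves out the pool being studied.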